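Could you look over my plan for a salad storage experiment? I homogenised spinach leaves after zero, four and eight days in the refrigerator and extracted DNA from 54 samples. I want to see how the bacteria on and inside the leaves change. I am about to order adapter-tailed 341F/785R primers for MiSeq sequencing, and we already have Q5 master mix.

Homogenised leaves release huge amounts of chloroplast DNA, which those primers will amplify. Filtering it out afterwards would leave very few bacterial reads.

Before ordering, align the primers to spinach chloroplast and mitochondrial small-subunit genes. Make the reverse primer end on a conserved bacterial base that differs in chloroplast. Above all, specify a phosphorothioate bond between its last two bases, or switch to non-proofreading Taq. Expect Q5 to trim off an unprotected mismatch and amplify chloroplast again.

Screen database coverage, requiring perfect matches across the last five bases. Choose another approach if spinach offers no suitable mismatch or you would lose important taxa.

Reports from different labs disagree, so sequence a few fresh and stored samples with both primer versions. Count bacterial, chloroplast and mitochondrial reads separately, and proceed only if chloroplast is nearly gone. Fresh leaves may still yield mostly mitochondrial reads and need a mitochondrial blocker.

Finally, multiply usable read pairs by your lowest pilot bacterial fraction. Divide by your target depth times a pooling margin, such as 1.5, to get samples per run.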